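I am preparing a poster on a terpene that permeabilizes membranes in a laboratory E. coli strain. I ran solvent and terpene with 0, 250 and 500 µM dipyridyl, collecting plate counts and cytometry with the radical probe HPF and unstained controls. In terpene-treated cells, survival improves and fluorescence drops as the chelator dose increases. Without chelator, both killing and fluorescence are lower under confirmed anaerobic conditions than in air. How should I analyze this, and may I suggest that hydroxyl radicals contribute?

A rushed caption saying that radicals cause all the killing would overstate your findings, but the contribution you propose is the right reading.

Chelator experiments become misleading when the radical signal persists or climbs during co-treatment. With a membrane-active compound, dipyridyl can even worsen DNA damage and death despite being harmless by itself. How often this happens is unknown, and published outcomes are mixed, so the thing to check is the signal in your own co-treated cells. Yours falls along with killing, and removing oxygen points the same way. You can proceed with the ordinary analysis.

For each culture and dipyridyl dose, calculate log10(CFU with solvent / CFU with terpene), where CFU means colony-forming units. Plot these reductions beside the HPF-positive fractions, using your unstained samples to account for background. Show the variation among cultures, and put the oxygen comparison in an adjacent panel.

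Since HPF also responds to some other oxidants, a suitable caption is: "Iron chelation and oxygen removal each reduced probe signal and killing, consistent with a contribution from hydroxyl radicals."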